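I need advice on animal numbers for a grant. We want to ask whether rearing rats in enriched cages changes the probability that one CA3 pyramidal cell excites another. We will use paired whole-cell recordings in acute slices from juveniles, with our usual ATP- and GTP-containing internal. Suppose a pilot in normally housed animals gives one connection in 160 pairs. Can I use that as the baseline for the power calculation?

That baseline would mislead you. With ATP and GTP in the pipette, paired recording in rat CA3 slices misses most pyramidal-to-pyramidal connections, detecting them in under 1% of pairs, compared with about 4% when both are absent. You would be sizing the project around a small remnant of the connections you care about.

Remove both nucleotides for both housing groups, and watch for rundown of responses. Describe each group's rate as a lower bound on its connectivity. Base the power calculation on a control detection rate of about 4%.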